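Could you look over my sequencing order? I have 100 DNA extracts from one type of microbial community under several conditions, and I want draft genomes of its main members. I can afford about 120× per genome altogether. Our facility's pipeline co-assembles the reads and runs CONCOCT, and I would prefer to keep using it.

Most people would barcode all hundred, but at 1.2× each, random counts and added pseudocounts blur the logarithmic profiles CONCOCT relies on. For your pipeline, choose 10–20 extracts from the most dissimilar conditions and give each 6–12×. Assemble jointly, then map every library on its own to retain the contrasts. You may miss transient organisms. If those matter, keep the hundred and fit raw counts with MetaGen, whose multinomial model benefits from more samples. Labs disagree about the penalty, so test simulated splits of your budget through the pipeline first.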